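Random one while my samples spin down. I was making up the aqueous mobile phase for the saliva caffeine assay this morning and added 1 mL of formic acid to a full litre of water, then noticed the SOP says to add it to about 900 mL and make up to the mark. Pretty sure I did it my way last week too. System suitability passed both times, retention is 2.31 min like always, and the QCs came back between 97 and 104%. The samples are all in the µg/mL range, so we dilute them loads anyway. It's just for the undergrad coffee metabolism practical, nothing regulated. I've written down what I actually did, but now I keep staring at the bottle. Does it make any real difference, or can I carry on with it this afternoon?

Carry on with it, because it makes no real difference. You have 1 mL in about 1001 mL, which is 0.0999% formic acid instead of 0.1000%. That is smaller than the uncertainty in pipetting the acid, and the pH shift is too small for your meter to see.

Caffeine is also essentially uncharged at this pH, so its retention would barely respond to a much larger change. Your usual 2.31 min, passing suitability and QCs of 97 to 104% all agree, and last week's results stand too.

You've already recorded what you did, which is all a teaching practical needs. Make it up to the mark next time to match the SOP, and load your samples when the centrifuge stops.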